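A glance at the chemistry would persuade me that alkaline extracts of tuberculosis cultures cannot be sequenced by a method needing paired DNA strands, since alkali unpairs them. Yet suitably cleaned extracts can work well. Whether the usable DNA escapes separation or pairs up again has not been established.

The general point for my notebook is that knowing what a reagent attacks does not tell me what will be detectable at the end. A measurement may get by on whatever persists or reassembles.

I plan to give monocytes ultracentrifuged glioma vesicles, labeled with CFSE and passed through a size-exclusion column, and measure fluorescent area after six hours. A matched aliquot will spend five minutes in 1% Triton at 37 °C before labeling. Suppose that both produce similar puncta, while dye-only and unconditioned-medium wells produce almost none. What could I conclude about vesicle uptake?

My reflex would be that the vesicles were destroyed, the signal stayed, and so vesicles never supplied it. That repeats the mistake about alkali, with Triton as the reagent and puncta in place of sequence reads. Some vesicles may resist, co-pelleted protein aggregates may bind dye, or lysed material may clump. The dominant cause is unknown here too, but this treatment can leave fluorescence essentially unchanged. The dark wells would address free dye and medium particles, leaving cell-derived aggregates untested.

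I could therefore neither establish nor reject vesicle uptake, and would report cell-associated CFSE-labeled material. To go further, I must test whether the supposed blank really lost its particles, using counts, fluorescence and electron microscopy on both eluates. Bilayers after treatment would indicate incomplete lysis and call for piloting more detergent and time. Fluorescent particles without bilayers would suggest aggregates and a trial of gradient purification.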